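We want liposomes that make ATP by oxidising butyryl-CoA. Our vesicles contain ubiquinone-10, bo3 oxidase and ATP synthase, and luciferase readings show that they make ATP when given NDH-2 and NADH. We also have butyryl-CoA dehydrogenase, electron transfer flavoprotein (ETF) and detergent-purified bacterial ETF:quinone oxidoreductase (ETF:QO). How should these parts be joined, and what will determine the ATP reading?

Electrons pass through the dehydrogenase, ETF, ETF:QO and quinone to bo3, which reduces oxygen and pumps protons. At steady state, pumping equals return flow, so:

ATP rate = (proton pumping rate − leak rate) / protons used per ATP.

Oxygen uptake reports only the pumping term. ATP can therefore vanish while respiration continues.

Adding ETF:QO to finished vesicles supplies electrons but can impair ATP synthesis from about 0.5 µM, depending on the preparation. Leak is the likely cause, although whether detergent or insertion produces it is unresolved. NDH-2 working at 1 µM predicts nothing about another protein.

It follows that ETF:QO should enter before the membrane seals. Treat liposomes containing 4 mg lipid with 0.5% cholate for 10 minutes on ice. Add 200 µg ATP synthase, 35 µg bo3 and 120 µg ETF:QO, in that order. Incubate in 500 µL for 15 minutes at 4 °C, then desalt and pellet.

Check that NADH-driven ATP matches that of vesicles lacking ETF:QO, and that butyryl-CoA drives oxygen uptake. Report only the ATP that gramicidin abolishes.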